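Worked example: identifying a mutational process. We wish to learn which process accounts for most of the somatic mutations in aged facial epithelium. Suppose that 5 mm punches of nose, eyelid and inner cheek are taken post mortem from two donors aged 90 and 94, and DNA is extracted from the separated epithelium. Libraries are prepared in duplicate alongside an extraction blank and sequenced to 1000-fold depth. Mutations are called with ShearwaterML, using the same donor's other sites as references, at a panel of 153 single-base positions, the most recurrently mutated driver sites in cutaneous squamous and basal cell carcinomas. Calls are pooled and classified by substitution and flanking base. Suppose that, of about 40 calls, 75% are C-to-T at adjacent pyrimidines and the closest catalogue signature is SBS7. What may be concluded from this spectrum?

Signature matching was developed on genomes and exomes, where mutations are mostly passengers and every sequence context is available. It relies on the surveyed positions having been chosen without regard to the process that mutates them.

These 153 positions lack that property. They were chosen for recurrent mutation in two ultraviolet-driven cancers, so most will be cytosines at adjacent pyrimidines where C-to-T creates a driver. Any process that hits them, including age-related deamination at CpG, will tend to give the same changes, and selection then expands those clones to detectable size. Sequencing whole cancer genes would leave many contexts available and distort the spectrum far less. Here, if roughly three quarters of the sites are of this type, as is plausible, the panel alone could produce the entire 75%. Duplicates, blanks and depth establish that the calls are real but cannot remove this bias.

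The spectrum therefore shows that mutations occur at known skin cancer hotspots, but it does not identify the dominant process. Ultraviolet light is likely for nose and eyelid on prior grounds, yet even sheltered cheek could resemble SBS7 on this panel. Attribution requires broad sequencing, ideally duplex, with spectra corrected for available contexts and each site analysed separately, looking for CC-to-TT changes and an excess burden in skin over cheek.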